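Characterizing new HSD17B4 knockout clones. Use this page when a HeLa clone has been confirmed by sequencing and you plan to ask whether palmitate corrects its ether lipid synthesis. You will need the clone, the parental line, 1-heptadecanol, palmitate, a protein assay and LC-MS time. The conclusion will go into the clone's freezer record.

A quick verdict from phosphatidylcholine (PC) would record no rescue in the clone and strong pathway inhibition in the parent. In fact, palmitate almost completely restores labeled ether phosphatidylethanolamine (PE) in HSD17B4 knockout HeLa while labeled ether PC stays level. In parental cells, PC labeling falls substantially and PE only slightly.

1. Label both lines for 24 hours with 40 µM heptadecanol, with and without 100 µM palmitate, so each has its own baseline.
2. Quantify PE(O-39:7) and PC(O-37:4), because neither substitutes for the other.
3. Normalize each to a same-class internal standard and protein to correct for recovery and input.
4. Subtract values from vehicle dishes without heptadecanol to remove background.
5. Compare the supplemented clone with its baseline and both parental groups, because falling parental PC narrows the gap without any recovery.
6. Keep both results, unsummed. A total obscures the responses, and flat PC could reflect a real remaining deficit.
7. When recovery is limited to PE, enter "rescue of ether PE" in the record, with the PC result beside it.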